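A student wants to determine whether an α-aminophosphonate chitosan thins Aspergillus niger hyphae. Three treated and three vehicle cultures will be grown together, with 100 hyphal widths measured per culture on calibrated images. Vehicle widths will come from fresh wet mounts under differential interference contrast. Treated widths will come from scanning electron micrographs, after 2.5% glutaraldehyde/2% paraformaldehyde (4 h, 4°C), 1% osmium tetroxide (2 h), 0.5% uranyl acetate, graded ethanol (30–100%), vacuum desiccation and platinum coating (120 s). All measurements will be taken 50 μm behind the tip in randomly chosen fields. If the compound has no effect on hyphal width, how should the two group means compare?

The two measurements respond to different physical objects. Differential interference contrast shows the outline of a living, hydrated hypha whose wall is stretched by turgor. The electron microscope shows the coated surface of whatever remains after fixation, solvent extraction and drying. Since only the treated cultures go through that preparation, its effects will be counted as effects of the compound.

Those effects are likely to be substantial. Fixation abolishes turgor, ethanol removes water from the wall and cytoplasm, and vacuum drying from ethanol exposes the hyphae to surface tension that can wrinkle or collapse them. Aldehydes and osmium limit this damage but don't prevent it. As a rough estimate, width could fall by 10–30% or more, so a 4 μm hypha might measure about 2.8–3.6 μm. That is easily large enough to pass for antifungal thinning. Some hyphae may flatten into ribbons and look wider from above, which adds scatter but can't be relied on to cancel the shrinkage.

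The methods also define the edge differently. Platinum adds width, but probably only nanometres to a few tens of nanometres, far too little to compensate. Optical edges are uncertain by roughly a few tenths of a micrometre, which could add a further offset. Calibration corrects the image scale, but it corrects neither edge placement nor changes in the specimen.

If the compound does nothing, the treated mean should therefore still come out lower than the vehicle mean, probably consistently across all three cultures. The student should measure both groups as fresh wet mounts under the same optics, in the same mounting medium and at the same distance behind the tip. If surface detail is also wanted, treated and vehicle samples should be processed together for electron microscopy, preferably with critical-point drying, and compared only with each other.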